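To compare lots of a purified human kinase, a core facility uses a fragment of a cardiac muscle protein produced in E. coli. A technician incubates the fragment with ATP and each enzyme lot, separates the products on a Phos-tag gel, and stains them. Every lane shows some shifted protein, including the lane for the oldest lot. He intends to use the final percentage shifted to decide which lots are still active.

Measure the substrate's starting shift before approving any lot.

**Why are the final percentages insufficient?**
The bacterial host may have phosphorylated the fragment, making dead enzyme look active. How commonly this occurs is unknown, so each substrate batch needs checking.

**What if unreacted substrate has a slow band that phosphatase removes?**
Treat the stock with alkaline phosphatase, repurify it so that none carries over, and check it again.

**Which number measures the kinase's work?**
Use f(end) − f(zero), where f is shifted signal divided by total signal. This excludes whatever shift survived treatment.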